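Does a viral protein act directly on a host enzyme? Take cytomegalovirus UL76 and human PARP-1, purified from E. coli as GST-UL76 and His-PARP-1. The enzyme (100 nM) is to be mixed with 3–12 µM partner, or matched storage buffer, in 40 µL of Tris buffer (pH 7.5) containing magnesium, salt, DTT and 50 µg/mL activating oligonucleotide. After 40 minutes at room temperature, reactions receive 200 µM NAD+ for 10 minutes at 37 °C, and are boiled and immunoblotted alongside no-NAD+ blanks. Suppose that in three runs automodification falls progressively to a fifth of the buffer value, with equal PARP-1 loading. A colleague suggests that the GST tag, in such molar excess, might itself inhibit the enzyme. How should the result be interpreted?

PARP-1 becomes active when it binds DNA ends, and then uses NAD+ to build poly(ADP-ribose) chains on itself. The no-NAD+ blanks define the background, equal loading argues against loss of enzyme, and matched buffer accounts for salt or glycerol carried in with the partner. Because the proteins come from E. coli, the mixture contains no other human or viral protein to relay an effect.

The fusion is present at a 30- to 120-fold molar excess, which sounds large, but a ratio alone does not make a protein inhibitory. To explain an 80% fall, GST would have to bind PARP-1 at micromolar concentrations, occupy its DNA or consume its NAD+. GST is a soluble glutathione-conjugating enzyme that does not use NAD+ and has no appreciable affinity for DNA, and it is routinely used as an inert partner in PARP assays. Even 12 µM amounts to only about 0.3 mg/mL of GST, comparable to the carrier albumin in many enzyme reactions and far too little to cause crowding. The tag is therefore an unlikely explanation. A lane with 12 µM free GST is a simple way to document this, and it should resemble the buffer lane.

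The reproducible, graded loss is best attributed to the UL76 portion of the fusion. UL76 suppresses DNA-stimulated PARP-1 automodification in vitro, by about 80% at the highest concentration tested, without needing another host protein. That is the sense in which this assay shows a direct effect. Whether UL76 achieves it by contacting the enzyme or by acting on the activating DNA is the next mechanistic question, which a DNA titration and a DNA-free binding assay would address.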